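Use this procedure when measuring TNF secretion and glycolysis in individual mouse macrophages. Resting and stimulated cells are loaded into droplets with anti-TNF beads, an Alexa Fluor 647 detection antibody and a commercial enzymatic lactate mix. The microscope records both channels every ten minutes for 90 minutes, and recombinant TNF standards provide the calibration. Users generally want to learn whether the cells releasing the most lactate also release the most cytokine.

1. Encapsulate each preparation, especially the most stimulated, both with and without lactate mix. This is the essential comparison. Mouse B cells plus mix can destroy A647 fluorescence, apparently oxidatively. Macrophages may or may not do so, and recombinant standards cannot tell you.
2. Plot whole-droplet intensity, I, looking for flat and falling traces. Bead-to-droplet ratios can look normal while dye disappears.
3. Score 100 × (first I − lowest subsequent I) / first I. Flag scores above the median plus three standard deviations of occupied, mix-free droplets, so the limit reflects your own noise.
4. Eliminate other explanations. Inspect tracking and stitching, read empty neighbors for photobleaching, and image cell-free complete mix with added lactate.
5. Repeat with about 10 mM N-acetylcysteine, both during a 30-minute preincubation and in the droplets. A return to baseline supports oxidation without identifying an enzyme. Take no biological rates from this run, because the scavenger may alter them.
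6. List flagged fractions by condition and enter their TNF as unmeasurable. Zeros or silent deletion could distort the relationship with lactate.
7. Estimate selection bias by comparing unflagged cells' secretion with the mix-free run. When many fade, use that run for population TNF.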